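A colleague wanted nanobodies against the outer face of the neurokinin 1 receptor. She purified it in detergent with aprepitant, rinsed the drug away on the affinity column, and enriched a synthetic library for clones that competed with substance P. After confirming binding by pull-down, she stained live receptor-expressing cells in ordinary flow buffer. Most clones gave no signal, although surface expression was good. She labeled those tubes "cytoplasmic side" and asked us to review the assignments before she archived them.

The labels are premature, because she has not stained cells containing aprepitant in the receptor's pocket. A nanobody that reaches into that pocket may touch both protein and drug, and bind cells too weakly to detect when the drug is missing. Column washing does not exclude such clones. Some drug may have persisted during selection, or empty receptor may take a different shape in detergent than in membranes. Neither explanation is established, but she can test the dependence directly.

1. Give every clone separate wells with vehicle, aprepitant, any ligand added during expression, substance P, and at least two more antagonists of different sizes and substituents. If space is tight, retain vehicle and aprepitant. An analog is unsafe, since one changed functional group can eliminate binding.
2. Preincubate cells with 10 µM ligand for 30 minutes at 4°C. Check that L/(L + Kd), where L is the concentration after twofold dilution, is about 0.99 or higher. Use more of a weak ligand.
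3. Add an equal volume of 500 nM nanobody and leave for one hour.
4. Maintain saturating ligand, usually 5 µM, in the washes, secondary stain, and acquisition buffer.
5. Gate on surface receptor using a separate tag. Start by accepting fivefold over ligand-matched, receptor-negative cells in any condition.
6. Sort hits by whether ligand is irrelevant, blocks binding, or is required. Leave the others unassigned and test them on permeabilized cells.
7. Titrate drug-requiring clones with and without their partner, and pursue confirmed ones as possible allosteric modulators. Titrate the partner antagonist against fixed substance P with and without nanobody. Measure radioligand dissociation too, especially for tight ligands, because release can slow without an obvious signaling change.

Her enrichment for agonist competition makes recovery more plausible, though the evidence is too narrow to predict a fraction. True cytoplasmic binders will stay negative on intact cells whatever she adds.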